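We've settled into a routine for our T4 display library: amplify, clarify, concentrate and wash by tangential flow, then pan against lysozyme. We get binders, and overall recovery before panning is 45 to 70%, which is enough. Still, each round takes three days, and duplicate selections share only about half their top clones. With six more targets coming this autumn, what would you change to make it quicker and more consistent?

I'd drop tangential flow between rounds and pan from small clarified lysates. Your recovery is fine, but panning itself washes away lysate, and after round one you rarely need many particles. Sharing half the top clones is also fairly ordinary, with sampling and growth bias the likeliest sources of disagreement.

1. Make one large starting batch. Process it by tangential flow, sequence it and use aliquots for all six targets, so every selection starts alike.
2. Protect round one. Aim for at least 100 copies per clone, preferably 1,000, wash gently and amplify all the output, because clones lost here never return.
3. Shrink later rounds. Amplify in 10 to 50 mL, treat with DNase, spin, filter at 0.45 µm and dilute into blocking buffer, using around 1e10 PFU. Panning in the morning and amplifying in the afternoon should bring a round down to one or two days.
4. Standardize amplification. Fix the host density, multiplicity and harvest time, and keep growth short so fast growers gain less ground.
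5. Standardize capture. Use one lot of biotinylated target on streptavidin magnetic beads, perhaps at 100, 30 and 10 nM over three rounds, with timed washes and preclearing on bare beads. Check that T4 survives your elution, or add host directly to the beads.
6. Stop after two or three rounds and sequence the pools. Rank by enrichment over the input and a no-target control, favoring families that rise in both duplicates, since raw ranks shuffle easily.

Try this once on lysozyme alongside your current method. If crude lysate raises background or degrades a target, add a quick pelleting and gentle resuspension, or a wash in a 100 kDa spin concentrator.

In that pilot, also split one round-one output into two amplifications and sequence both. If they diverge, work on growth, and if they agree, work on coverage and capture. Then run the new targets in parallel, with filter tips and separate reagents to keep winners from crossing over.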